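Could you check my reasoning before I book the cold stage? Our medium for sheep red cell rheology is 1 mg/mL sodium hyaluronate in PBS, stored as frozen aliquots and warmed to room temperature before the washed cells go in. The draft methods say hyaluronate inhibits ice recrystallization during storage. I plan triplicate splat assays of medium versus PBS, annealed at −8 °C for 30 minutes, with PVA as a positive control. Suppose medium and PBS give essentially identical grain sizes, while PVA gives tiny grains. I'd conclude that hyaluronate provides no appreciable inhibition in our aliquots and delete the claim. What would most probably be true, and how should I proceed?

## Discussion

Is PBS a fair comparison? Salt sets how much liquid remains between ice grains, so it strongly affects their growth. Here both samples share the same buffer. The hyaluronate adds only about 2.5 mM sodium to roughly 150 mM already present. I see little room for that to distort the result.

Could PBS hide activity that would appear in a weaker salt solution? Possibly, since more brine dilutes the polymer between grains. But your aliquots are made in PBS, and your conclusion concerns those aliquots. Activity in another buffer would not rescue the sentence.

Could the assay simply be insensitive? Tiny grains with PVA would show that it detects inhibition, and that the PBS grains had time to coarsen. Triplicates could miss a slight effect, but you are only ruling out an appreciable one.

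Does half an hour at −8 °C represent freezer storage? It does so imperfectly. Colder storage concentrates the polymer further and lasts much longer. Still, cold also slows recrystallization, and I have no good reason to expect strong inhibition to emerge there. The red cells go in after thawing, so they never meet the ice anyway.

Would a null result surprise me? No. Hyaluronate holds water and raises viscosity, but neither property implies that it binds ice.

Most probably, your reading would be right, and hyaluronate at this concentration gives no appreciable inhibition in PBS. I am fairly confident of that. Book the stage and run the assay as planned. If the grains match, delete the claim and simply state how the aliquots were stored.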